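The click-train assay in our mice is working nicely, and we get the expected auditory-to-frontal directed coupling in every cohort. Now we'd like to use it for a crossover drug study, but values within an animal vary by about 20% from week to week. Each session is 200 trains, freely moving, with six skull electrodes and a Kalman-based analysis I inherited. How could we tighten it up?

My best bet is behavioural state, since movement and arousal strongly alter auditory responses in mice. Record at the same time of day after 20 to 30 minutes of habituation, increase to about 400 trains, and use video or an accelerometer to select quiet wakefulness. Match trial counts across sessions.

First, though, compare odd and even trials in your existing data. If the halves agree much better than equally sized samples from different weeks, pursue state and electrode stability, especially the reference. If they disagree about as much, estimation noise dominates.

In that case, downsample to 250 to 500 Hz, fix the model order and update coefficient across sessions, and discard the filter's settling period. Average coupling over one predefined window and band, such as 35 to 45 Hz for 40 Hz trains. If your Kalman filter fits all trials jointly, fitting each separately and averaging the connectivity may give steadier values, though with later peaks. If it remains noisy, fit an ordinary multitrial autoregressive model to the sustained response.

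For the crossover, record a baseline before every dose, use it as a covariate, and counterbalance treatment order. Track movement too, because a sedative or stimulant could change coupling through behaviour alone.

You may already have enough precision. If 20% is the within-animal standard deviation, about 18 mice gives 80% power to detect a 20% change, and about 30 would detect 15%.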